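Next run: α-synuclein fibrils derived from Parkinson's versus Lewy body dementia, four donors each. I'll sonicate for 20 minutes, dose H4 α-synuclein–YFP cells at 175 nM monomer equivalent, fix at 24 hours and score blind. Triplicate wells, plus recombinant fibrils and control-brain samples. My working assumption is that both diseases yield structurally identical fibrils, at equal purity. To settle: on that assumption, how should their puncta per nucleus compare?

Sonication breaks long fibrils into short fragments that cells can take up. Those reaching the cytosol recruit α-synuclein–YFP into visible puncta. The count at 24 hours therefore depends on how many particles are delivered, how readily they enter and how well they template growth. Dosing at 175 nM monomer equivalent fixes the protein mass, so shorter fragments mean more particles and more growing ends.

Could sonication create a disease difference by breaking one set more finely? That would require the fibrils to differ in fragility, through their fold, packing or associated material, or to be treated differently. Here they are assumed to be structurally identical and equally pure, and both receive the same 20 minutes. That much sonication should also largely erase differences in starting length. Both sets should end up with the same size distribution, giving the same particle number, uptake and templating activity. Tube-to-tube variation will add scatter without favouring either disease.

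Puncta per nucleus should therefore be about the same for Parkinson's and Lewy body dementia, with an expected ratio near 1. Both should exceed the control-brain samples, provided those contain no seeds. Recombinant fibrils confirm that the cells respond, but need not give the same count as the patient-derived material.

For the comparison, average the triplicate wells for each donor and compare four donors with four. The two sets of values should overlap within ordinary experimental variation.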